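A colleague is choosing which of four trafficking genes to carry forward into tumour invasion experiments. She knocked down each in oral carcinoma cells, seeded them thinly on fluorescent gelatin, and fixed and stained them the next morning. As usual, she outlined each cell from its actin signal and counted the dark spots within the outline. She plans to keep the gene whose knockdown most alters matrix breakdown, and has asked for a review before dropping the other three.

Her ranking could discard the best candidate. Protease released on vesicles can digest gelatin far from cells, and that activity can change much more than digestion underneath them. Adding everything together would dilute the difference.

She should rank the genes on two separate readouts, at matched density and incubation time: spots beneath cells per degrading cell, and spots outside cells divided by cell-free area. Because crawling cells also leave holes, she should track each knockdown and the control on the same gelatin. Extra distant spots without extra speed make greater travel an unlikely explanation.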